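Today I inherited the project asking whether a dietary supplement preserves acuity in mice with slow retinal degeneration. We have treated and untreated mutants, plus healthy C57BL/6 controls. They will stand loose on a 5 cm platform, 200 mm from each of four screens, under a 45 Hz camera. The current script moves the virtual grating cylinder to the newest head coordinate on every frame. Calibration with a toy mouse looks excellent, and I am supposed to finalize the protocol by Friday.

The toy shows that the tracker is accurate, but it cannot be frightened. When this script catches up with a real head, the stripes suddenly expand on one side. A mouse may treat that as looming and recoil, moving the cylinder again and provoking another recoil. I could mistake the disrupted following for poor vision. The cylinder needs to catch up gently.

1. I will make its center the mean of the latest 30 head positions, preloading the buffer with the first valid one. At 45 Hz, that covers about 0.7 seconds. Grating rotation and the head angles used for scoring stay outside this average. I will avoid dead zones and speed-adaptive filters such as One Euro, since both let sudden large movements through.

2. I will reserve most of the week for live animals. Plotting head and center positions together, I will look for runs of shift, jerk and further shift, and widen the window gradually until they are gone. The starting value is a working guess rather than a proven optimum, so behavior decides. I will then lock the window for all three groups.

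3. I will estimate the spatial frequency error as offset divided by screen distance. Trailing the head by 10 mm costs up to about 5% here. That fades when the mouse settles, and our small platform limits excursions.

4. With stripes turning at 12°/s, I will calculate the share of frames in which head velocity falls within 9°/s of the stimulus. I will score motionless gratings against the same velocity trace and subtract that chance level. A logistic fit to the descending side of the spatial frequency curve gives acuity at half-maximum. The healthy controls should peak around 0.2 cycles/degree and reach threshold around 0.4.

5. I will repeat the live check for agitation whenever anyone changes the software, frame rate or latency.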